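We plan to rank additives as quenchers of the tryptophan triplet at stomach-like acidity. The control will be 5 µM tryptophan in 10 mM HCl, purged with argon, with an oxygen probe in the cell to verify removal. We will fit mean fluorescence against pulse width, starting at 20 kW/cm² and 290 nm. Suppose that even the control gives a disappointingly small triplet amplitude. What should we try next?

Leftover oxygen is everyone's first suspect, but your probe will already have excluded it.

Consider instead that the amplitude is a net change in emission, from a molecule that has more than one emitting form. If light moves some molecules into a dark state while moving others into a brighter one at a similar rate, you see only the difference. More power drives both, and longer averaging merely measures that difference more precisely.

Your dark state is the triplet. The brighter form is probably the zwitterion, produced when excited cations shed their carboxyl proton. In acid without buffer, tryptophan shows a rise over about 0.5–10 µs that subtracts from the triplet decay. Your ranking could suffer too, since an additive that carries protons might weaken the rise and so disguise its own quenching.

I would next add 40 mM HEPES, and indeed would include it from the outset. Weigh 0.477 g per 50 mL and titrate to pH 2 with HCl before filling to the mark. You are well below its customary range, but it still makes the rise negligible, evidently by speeding the exchange of protons. Tris at 40 mM is an alternative, though its support comes from lower irradiances. Compare several concentrations from 0 to 40 mM at the highest power you intend to use. Once the control's shape no longer depends on buffer, screen every additive in that same medium.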